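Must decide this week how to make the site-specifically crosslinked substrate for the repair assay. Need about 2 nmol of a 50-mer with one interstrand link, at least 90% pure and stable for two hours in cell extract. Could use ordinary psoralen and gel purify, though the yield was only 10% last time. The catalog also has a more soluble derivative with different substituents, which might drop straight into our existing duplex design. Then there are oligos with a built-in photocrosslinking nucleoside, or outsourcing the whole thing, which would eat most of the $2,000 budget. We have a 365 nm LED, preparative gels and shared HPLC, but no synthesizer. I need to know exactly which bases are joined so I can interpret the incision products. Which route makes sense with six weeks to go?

I'd order an oligo with a built-in photocrosslinker, such as CNVK, and crosslink it yourself. It reacts with a defined pyrimidine on the opposite strand, usually in high yield, so you know which bases are joined. Get a quote and delivery date now, and order 10 nmol or more of each purified strand, with a target thymine placed according to the supplier's rules.

Anneal at about 10 µM in buffer with 100 mM NaCl, then irradiate on ice at 365 nm. Run a pilot from one second to two minutes, scale up, and purify on a denaturing gel. Locate the band using a sacrificial edge lane, because shortwave UV reverses the link. Reanneal, confirm purity and mass, and map the junction by footprinting. Test two hours in extract early, and consider terminal phosphorothioates against exonucleases.

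The catch is that repair depends on the lesion. If you need psoralen repair specifically, use trioxsalen with a single central TA step, and repeat cycles of dosing and irradiation. Even at 10%, 30 to 40 nmol of duplex should cover you affordably. The soluble derivative may improve yield, but its substituents could change site preference and the proportion of monoadducts, so it would need its own mapping.

Keep outsourcing as the fallback, and check its lead time now.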